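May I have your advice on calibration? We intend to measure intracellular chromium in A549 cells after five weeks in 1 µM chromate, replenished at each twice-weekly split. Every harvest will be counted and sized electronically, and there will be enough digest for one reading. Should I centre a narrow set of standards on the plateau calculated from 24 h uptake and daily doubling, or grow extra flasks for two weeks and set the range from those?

Most people would ask whether treatment changes cell size and distorts the concentration, but you are sizing every harvest, so that is covered.

My concern is the assumption that the tenth application will do what the first did. Effects often wear down with repetition, even while other signs say that the treatment is working. People shown a series of mood-inducing clips keep reporting the mood, yet for unknown reasons it sways their choices less and less.

Your feeds are the clips, and poor growth could reassure you as falsely as those mood reports. The calculation would put your standards around the equivalent of 500 µM inside the cells. That can be five to seven times too high, and your only reading could land below the lowest standard.

The size of the gap is a particular fact about passaged A549 cells, and is unexplained. They reach about 250 µM after a day, but can settle near a third of that despite redosing and reduced growth.

Grow the extra flasks. Sample at weeks one and two, using the density, medium volume and interval since dosing planned for the final harvest. Centre the pilot's standards on the digest equivalent of 90 µM, spanning roughly 20–400 µM, and narrow them only once you have confirmed the plateau.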